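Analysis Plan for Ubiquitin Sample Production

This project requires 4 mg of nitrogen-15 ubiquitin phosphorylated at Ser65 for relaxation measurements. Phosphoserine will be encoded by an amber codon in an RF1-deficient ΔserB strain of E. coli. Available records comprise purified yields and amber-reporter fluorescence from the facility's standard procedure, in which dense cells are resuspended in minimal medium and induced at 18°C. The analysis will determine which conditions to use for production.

The primary endpoint will be phosphorylated fraction, defined as shifted over total Phos-tag band intensity, with unphosphorylated ubiquitin as reference. Existing records cannot guide selection because both readouts count near-cognate misreading, which without RF1 can leave up to 90% unphosphorylated under the standard procedure.

Cultures will therefore be inoculated 1:100 directly into complete labelled medium, induced unconcentrated at OD600 0.6–0.8, and held at 37°C by default. Because the anticipated 80–90% fidelity is unverified for this site, an unlabelled pilot will compare 25, 30 and 37°C. Mass spectrometry will confirm the final product.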